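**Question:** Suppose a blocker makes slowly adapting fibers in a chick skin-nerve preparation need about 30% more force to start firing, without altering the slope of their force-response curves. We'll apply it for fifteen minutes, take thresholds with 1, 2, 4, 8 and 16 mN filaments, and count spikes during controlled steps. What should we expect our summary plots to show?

**Best answer:** Your supposed change is smaller than the divisions of one of your rulers. Values that move within a division are recorded as stationary, even while a finer measurement picks up the consequences.

A fiber going from 5 to 6.5 mN scores 8 each time, yet fires less during the steps. So you may well see lower firing with identical median thresholds, mimicking reduced gain. If the median starts just under a filament's force, it could instead jump twofold. Which happens in chick skin needs checking.

Don't read identical medians as spared threshold. Test the same fibers with a continuous, feedback-controlled ramp, piloting from 0 to 100 mN over 10 seconds, and note the force at the first spike. With tip and rate held fixed, that should reveal your shift, though the ramp's advantage is so far inferred. Plot those thresholds separately, with a confidence interval for the change.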